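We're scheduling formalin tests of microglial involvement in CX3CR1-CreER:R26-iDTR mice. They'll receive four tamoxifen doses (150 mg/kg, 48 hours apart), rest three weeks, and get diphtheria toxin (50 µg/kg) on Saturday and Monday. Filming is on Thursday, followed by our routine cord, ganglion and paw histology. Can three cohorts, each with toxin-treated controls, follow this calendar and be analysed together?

Every cohort relies on one marker to define what is removed, and if other cells share it, replication just repeats the misattribution. The Legiolert water test can similarly report Legionella week after week at a tap colonised by another bacterium that gives the same signal.

Here the bystanders would be dorsal root ganglion macrophages, which die despite the three-week rest. For their absence to pass as a microglial effect, they must still be missing during testing, as they are on day 2.

Monday to Thursday is three days. With your regimen, their numbers have recovered by then, while spinal microglia remain largely absent. Use the calendar and histology as planned for all three cohorts, and analyse them together with cohort as a blocking factor.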